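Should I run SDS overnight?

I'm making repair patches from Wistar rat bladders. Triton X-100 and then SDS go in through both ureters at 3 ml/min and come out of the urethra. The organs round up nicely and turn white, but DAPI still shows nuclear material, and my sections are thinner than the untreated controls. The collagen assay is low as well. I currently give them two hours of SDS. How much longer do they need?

Thin walls with leftover DNA arise when a bladder fills during perfusion, as yours do when they round up. Stretching probably damages the matrix while pooled fluid holds released DNA, though that mechanism is unproven. Longer SDS would sacrifice glycosaminoglycans for little extra cleaning.

On your next batch, snip off the apex so detergent enters through the ureters and runs straight out. Keep your timings, and enlarge the hole if anything pools. Expect a half to a third as much DNA, with near-native collagen. Repeat your stains and assays before changing exposure.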